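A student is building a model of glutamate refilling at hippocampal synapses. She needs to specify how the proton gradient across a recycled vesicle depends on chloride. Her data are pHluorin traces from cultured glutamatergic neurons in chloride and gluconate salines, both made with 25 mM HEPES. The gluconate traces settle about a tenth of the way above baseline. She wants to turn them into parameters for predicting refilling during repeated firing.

**1. The usual approach converts each plateau into a chloride-dependent target pH. Why would that mislead the model?**

An internal 10% plateau implies roughly pH 6.3 instead of 5.6, or a fivefold smaller proton gradient. However, in low chloride the endpoint becomes sensitive to buffer trapped during endocytosis. Even with HEPES matched, she could be building her saline recipe into every refilling prediction.

**2. What should she measure before choosing parameters?**

She should test chloride, gluconate and non-buffering methanesulfonate at both 5 and 25 mM HEPES, fitting normalised recoveries with a free plateau. For acidification rates, she should apply pH 5.25 MES saline immediately after stimulation and fit the decay of the protected signal.

**3. Which effect belongs in the model?**

Only an effect shared across substitutes and HEPES levels should be assigned to chloride. If the plateau disappears with methanesulfonate or low HEPES while slowing remains, chloride should govern the rate, and any endpoint shift must also depend on buffering. The supporting evidence is narrow, so her parameters should come from these controls.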